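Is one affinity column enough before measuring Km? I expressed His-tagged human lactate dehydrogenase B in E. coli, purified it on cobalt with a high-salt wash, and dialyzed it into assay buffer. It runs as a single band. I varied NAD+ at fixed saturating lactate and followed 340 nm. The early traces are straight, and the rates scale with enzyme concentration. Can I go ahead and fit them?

A hasty answer would reject sound data by assuming that your enzyme has the same problem as another human NAD+-dependent enzyme made in bacteria. That enzyme is UDP-glucose dehydrogenase. It emerges from E. coli with UDP-4-keto-xylose bound, giving a lag and exaggerated Km values despite dialysis. It has to be washed on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, and then checked for residual nucleotide.

Your protein is lactate dehydrogenase, which lacks the UDP-sugar site that traps this inhibitor. Sharing a host, a tag and a cofactor does not give it the same contaminant. Your straight traces raise no concern either, so keep your preparation and proceed normally.

Subtract the enzyme-free blank from each initial slope, and divide by 6,220 per molar per centimeter and the path length to get the rate. Fit v = Vmax[NAD+]/(Km + [NAD+]) by nonlinear regression. Make sure your concentrations bracket the Km and the residuals show no trend. Report the value with its confidence interval, the pH, the temperature and the lactate concentration.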